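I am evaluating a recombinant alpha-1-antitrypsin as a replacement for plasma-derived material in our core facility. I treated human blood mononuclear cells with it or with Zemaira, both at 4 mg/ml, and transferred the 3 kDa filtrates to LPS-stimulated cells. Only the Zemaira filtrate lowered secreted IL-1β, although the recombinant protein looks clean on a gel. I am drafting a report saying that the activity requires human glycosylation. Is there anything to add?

Blaming glycosylation would overlook a likelier explanation. Filtrate activity follows free Cys232, which Zemaira's reducing purification leaves abundant. Thiol-poor preparations, whether recombinant or Prolastin, should do almost nothing, although ATP-triggered assays favor oxidized protein.

Measure both proteins' thiols fluorimetrically after buffer exchange, dividing blank-corrected molarity by 77 µM for your concentration. If the recombinant reads low, reduce it, remove the reductant thoroughly, remeasure and retest, including a cell-free filtrate to detect carryover. Causality remains unproven, so treat this rescue as a test, and hold the report until then.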